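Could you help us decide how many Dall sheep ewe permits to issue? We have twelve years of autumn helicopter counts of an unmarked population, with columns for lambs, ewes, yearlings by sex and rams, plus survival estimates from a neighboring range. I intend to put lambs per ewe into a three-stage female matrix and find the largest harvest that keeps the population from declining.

Rebuild recruitment with all yearlings in the denominator before you test any quota. From the air, yearlings of either sex often pass for ewes, in proportions that change between flights. Applying lambs per recorded ewe to adults alone can cut projected growth by a few percentage points, which could be your entire harvestable surplus.

1. For each year, compute R = lambs / (ewes + every yearling, including unsexed ones). Confusing those classes leaves this total unchanged.
2. Predict female lambs as 0.5 × R × (adult females + 2 × yearling females), all at the same census. The 2 restores the yearling males in the denominator and implies no breeding.
3. Using next autumn's R, set the top row to [R × lamb survival, 0.5 × R × yearling survival, 0.5 × R × adult survival]. Lambs carry the doubling because they become that survey's yearlings.
4. Confirm that the formula returns the lambs in a herd of known composition, then compare harvests.

If independent data show that flights encounter the yearling sexes unequally, replace 2 with one plus yearling males per yearling female. Overlooked lambs remain uncorrected.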